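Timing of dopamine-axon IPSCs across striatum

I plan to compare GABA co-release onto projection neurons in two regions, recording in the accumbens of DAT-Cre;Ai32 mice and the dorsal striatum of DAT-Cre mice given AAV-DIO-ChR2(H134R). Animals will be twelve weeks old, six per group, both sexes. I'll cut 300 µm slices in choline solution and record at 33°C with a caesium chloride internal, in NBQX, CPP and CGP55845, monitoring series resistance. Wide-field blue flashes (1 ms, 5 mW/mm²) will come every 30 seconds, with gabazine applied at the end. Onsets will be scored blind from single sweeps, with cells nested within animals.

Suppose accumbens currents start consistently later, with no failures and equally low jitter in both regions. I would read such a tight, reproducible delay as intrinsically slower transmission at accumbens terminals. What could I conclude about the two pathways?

I start by following a dopamine axon through the flash. Channelrhodopsin opens, the membrane charges towards threshold, a spike fires, calcium enters and GABA is released. The measured onset includes all of these steps, but only the last ones reflect transmission at the terminal. Charging time depends on photocurrent, and therefore on how much opsin the axon carries.

That matters because the accumbens axons express opsin from a single genomic locus, while the dorsal axons express it from viral genomes, often present in many copies. Both use H134R, so channel kinetics match, but density probably does not. A more weakly expressing axon could reach threshold later, even after the 1 ms flash ends, while its channels are still closing. My rough estimate is that this could add a fraction of a millisecond to a millisecond or two.

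Does the tight timing exclude this? I don't think so. An axon starting from the same resting state and receiving the same flash can fire late but reliably. Wide-field light also recruits many axons, hiding individual failures and smoothing onset variation. Low jitter fits a direct connection without showing where the delay arises.

Other explanations worry me less. NBQX and CPP make a glutamatergic relay unlikely, CGP55845 removes GABA-B modulation, and gabazine confirms the receptor. Thirty seconds allows substantial opsin recovery, and although co-release can run down, that would more likely cause drift than a fixed offset. Temperature is matched and series resistance is monitored.

I would conclude only that both preparations support GABA-A currents with different light-to-onset delays. I am confident that this design cannot separate region from expression method, although a real pathway difference remains possible. I would make two changes: record both regions in the same DAT-Cre;Ai32 animals, and raise light intensity in each until latency plateaus, since expression can still differ between axon populations. A gap persisting there would support a pathway difference, though it could still reflect axonal excitability or conduction rather than slower release.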